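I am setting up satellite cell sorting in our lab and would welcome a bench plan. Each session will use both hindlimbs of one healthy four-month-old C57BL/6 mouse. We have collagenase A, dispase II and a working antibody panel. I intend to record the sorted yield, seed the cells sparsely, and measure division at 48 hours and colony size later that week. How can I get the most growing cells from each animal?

Satellite cell yield and growth partly reflect what the cells went through during isolation. Within 40 minutes, dissociation turns on the stress kinases p38 and JNK. Keeping their inhibitors, SB202190 and SP600125, present from dissection through sorting improves recovery, survival and expansion. With enzymes and buffer alone, expect fewer cells and roughly half the share dividing at your 48-hour reading.

You need both compounds. Either helps in culture, but larger colonies take the combination. Below, 1× means 10 µM SB202190 with 2.5 µM SP600125.

1. As each muscle comes off, place it in HBSS/BSA containing 0.1× inhibitors.
2. Mince the tissue and incubate it at 37 °C in collagenase A (2 mg/mL) and dispase II (3 mg/mL) with 1× inhibitors.
3. Pause after 20 minutes so that the fragments sink. Pipette 1 mL off the top into ice-cold HBSS/BSA with 1× inhibitors.
4. Replace it with 1 mL of fresh digestion mix, also at 1×. Incubate for a further 20 minutes, combine the fractions and strain them.
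5. Perform red cell lysis, antibody staining and sorting at 1×, with every wash at 0.1×.
6. Seed the cells in your normal drug-free growth medium.

The two short digestion rounds are a workable schedule, although neither the length nor the transfer has a demonstrated effect of its own on yield or growth. If you examine markers, PAX7 protein will still drop sharply early on, and the drugs will leave Fos transcript levels unchanged. Neither means the treatment failed.

The favored explanation is that the kinases rouse the cells too soon and compromise survival. The compounds could also be acting elsewhere, so do not assume that other inhibitors in your freezer are equivalent. Buy these two and include them from your first session.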